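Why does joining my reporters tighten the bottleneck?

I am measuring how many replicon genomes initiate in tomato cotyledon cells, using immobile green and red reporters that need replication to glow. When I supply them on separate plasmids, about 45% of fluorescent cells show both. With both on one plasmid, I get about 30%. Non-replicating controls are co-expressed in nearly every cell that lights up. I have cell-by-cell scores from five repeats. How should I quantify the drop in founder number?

A cell shows both colours when at least one genome of each kind starts replicating. How often that happens depends on the total founder mean, λ, and on the green share, p. Linking reporters equalises their delivery, yet founding can be heavily skewed. At λ = 2, the model predicts about 46% doubles with even shares and 30% with a one-fifth share, so you may have no drop at all.

To find out, tally green-only (G), red-only (R) and double (B) cells in each repeat. Compute λ = ln(1 + B/R) + ln(1 + B/G) and p = ln(1 + B/R)/λ. Avoid taking p from total green and red positives, which understates the skew.

If repeats agree on λ, fit one λ per design with a separate p per repeat. Maximise the summed G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), where Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr uses 1 − p in place of p. This assumes independent Poisson founders. Bootstrap whole seedlings, and claim a tighter bottleneck only if λ itself falls.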